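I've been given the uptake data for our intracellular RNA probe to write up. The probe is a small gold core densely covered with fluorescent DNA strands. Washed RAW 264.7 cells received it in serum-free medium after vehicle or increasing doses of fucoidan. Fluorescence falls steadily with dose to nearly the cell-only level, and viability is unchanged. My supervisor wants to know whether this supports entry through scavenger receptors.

Curves like this arise when two ligands compete for a receptor. Densely packed DNA binds scavenger receptors directly, and fucoidan, another polyanion, displaces it.

I would be more cautious if I were asking about protein adsorbed on PEG polymersomes. There, saturating fucoidan can increase uptake of the underlying particle in these cells and cover up blockade, so the protein-free response must be measured too. Here, the DNA surface is itself the ligand, and there is no protein contribution to separate out. With the signal approaching background, blockade plainly isn't being concealed.

I'll use the standard analysis. Within each biological replicate, I'll subtract the matching cell-only median and calculate inhibition as 100 × (1 − treated/vehicle). Then I'll plot it against dose with the variation between replicates. Since the cells remain viable, I can write that uptake is fucoidan-sensitive and consistent with scavenger receptor entry. I'll reserve the name SR-A1 until we have knockdown or blocking antibody data.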